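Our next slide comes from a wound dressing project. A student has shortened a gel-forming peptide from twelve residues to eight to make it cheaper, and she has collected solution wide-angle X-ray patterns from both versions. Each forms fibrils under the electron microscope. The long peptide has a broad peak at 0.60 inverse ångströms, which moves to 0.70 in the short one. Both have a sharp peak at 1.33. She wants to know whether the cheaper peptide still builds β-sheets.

Let us turn those positions into distances by dividing two pi by q. The sharp peak gives 4.7 ångströms, the spacing of neighboring strands in a β-sheet. The broad one gives about 10.5 ångströms for the long peptide and 9.0 for the short one, both ordinary distances between stacked sheets.

Now, shortening a peptide can sometimes set a trap. The fibrils may repack so that the strand reflection disappears, perhaps leaving a peak near 6 ångströms, while the sheets themselves survive. Faced with that pattern, you would need infrared spectra from matched samples before saying that any β-structure had been lost.

But look at her short peptide. The strand reflection is right there, so we have no absence to explain, and the standard reading applies. She has fibrils, a strand spacing and a stacking distance. She should overlay the buffer-subtracted curves, label both spacings and report that the eight-residue version retains β-sheet structure, with its sheets apparently about one and a half ångströms closer together. Then she can get on with testing the gel.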